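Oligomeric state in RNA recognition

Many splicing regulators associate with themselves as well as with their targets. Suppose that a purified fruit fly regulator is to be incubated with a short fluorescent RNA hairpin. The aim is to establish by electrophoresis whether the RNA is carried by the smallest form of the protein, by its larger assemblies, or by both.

A native shift reveals binding but seldom identifies the oligomer responsible. SDS gels sort fixed assemblies by apparent size, and they need not strip away nucleic acid. After mild glutaraldehyde treatment, human and mouse p53 carry short DNA duplexes through a cold SDS gel, despite the reagent's weak reactivity toward such DNA. Here both protein and probe differ, so the first task is to find out whether the RNA is retained.

Four samples are needed: the complete reaction, RNA only, regulator only, and RNA with a protein that does not bind it. Expose each to roughly 0.025% fresh glutaraldehyde at 25°C for 20 minutes. Omit heating, equalise exposure to SDS, and resolve them on a 4–12% MOPS SDS gel at 4°C, allowing about 3.5 hours at 150 V. Capture the fluorescence, then apply a protein stain.

If no oligomers appear, revise the fixation. If they fluoresce above the controls, the method is usable, although what holds the RNA remains open. Otherwise, escape cannot be distinguished from failure to bind, and the work should move to a native gel shift.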